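Biochemists tend to trust cold and protease inhibitors to preserve a lysate. Nevertheless, a shortened protein can decay during hours with binding beads, possibly through the proteasome, while its full-length version survives. Its disappearance is then misread as a failure to bind.

Plant biologists may similarly trust the dose of chitin that they put on Medicago roots. Within minutes, root enzymes chop it into less potent pieces, making the tissue look insensitive. Both mistakes treat a mixture that is still reacting as fixed.

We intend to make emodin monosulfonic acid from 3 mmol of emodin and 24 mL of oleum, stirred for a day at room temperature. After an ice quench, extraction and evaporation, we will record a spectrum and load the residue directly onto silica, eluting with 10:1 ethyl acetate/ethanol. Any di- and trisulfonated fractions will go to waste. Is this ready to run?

Again, a fresh mixture is assumed to have settled, although it can still react. The polysulfonated compounds are as temporary as the shortened protein or intact chitin, with leftover acid and water presumably acting instead of enzymes. Discarding them sacrifices yield. Whereas the biologists need inhibitors, we benefit by letting the change finish.

One step is therefore missing. Stir the whole crude, without neutralising it, in acetonitrile/hexane at room temperature. In about three hours emodin loses every extra sulfonic acid group, giving essentially one monosulfonic acid and no surviving disulfonated isomer. Follow both liquid layers and any solid by NMR at one and three hours, and load the column only when the polysulfonated signals are absent.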